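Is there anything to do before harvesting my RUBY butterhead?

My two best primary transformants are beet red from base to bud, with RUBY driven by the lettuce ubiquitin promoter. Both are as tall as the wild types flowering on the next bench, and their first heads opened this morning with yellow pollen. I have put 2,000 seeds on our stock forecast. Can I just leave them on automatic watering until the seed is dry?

Your forecast is probably at least twentyfold too high. Plants that red tend to give 0–50 selfed seeds apiece, apparently from male sterility, despite good growth and yellow pollen.

Start today by wiping pollen from those wild types onto their stigmas, and repeat as new heads open. Tag them, harvest in about two weeks, and expect tens of seeds per plant. Evidence is sparse, so leave some heads to self for comparison. For bulk seed, switch to the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.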